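A stress researcher would reasonably expect a mock interview that raises pulse on a second visit to provoke brooding again too. Often it does not, possibly because the novelty has gone. Evidence that a challenge is still being delivered does not show that the response of interest survives.

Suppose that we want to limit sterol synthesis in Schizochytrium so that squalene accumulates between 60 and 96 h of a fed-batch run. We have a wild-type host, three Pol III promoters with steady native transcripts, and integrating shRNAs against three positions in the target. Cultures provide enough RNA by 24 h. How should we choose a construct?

This job needs an effect to endure, and responses to continuing treatment commonly subside. Promoter steadiness is only the pulse here, while silencing is the response we need. Choosing on early knockdown would promise too much repression during production, because shRNA silencing in Schizochytrium weakens as cultures age. Its lack of an RNA-dependent RNA polymerase (RdRP) to amplify the signal may be why.

1. For initial planning, subtract 20 points from moderate or strong early knockdown. This is provisional, being inferred from what added RdRP restores at 96 h.
2. Combine promoters with target positions, and assay three independent transformants of each against the parent at 24, 60 and 96 h.
3. Rank on the 60 and 96 h values.
4. If none suffices, compare the best with and without fission yeast RdRP over a full run.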